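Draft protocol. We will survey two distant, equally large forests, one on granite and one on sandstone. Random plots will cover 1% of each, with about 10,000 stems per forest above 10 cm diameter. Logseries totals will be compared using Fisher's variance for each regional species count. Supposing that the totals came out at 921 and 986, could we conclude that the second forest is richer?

Comments. The test divides a difference between projections by errors meant for direct counts. Such errors leave out the step from the part to the whole, so ordinary sampling accidents pass for real differences.

These totals imply diversity parameters α of about 100 and 108. Fisher's variance approaches α ln 2, giving each a standard error of 8 or 9. The gap of 65 would look like more than five standard errors of the difference, and invite a geological explanation. But with 1% sampled, actual errors run about three to five times higher, even under a true logseries. The conclusion would not be supported. Revise the analysis as follows.

1. For each forest, retain the observed species s, stems n, plot area a and forest area A, and test the logseries fit.
2. Solve s = α ln(1 + n/α). Calculate ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω).
3. Use Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), which gives standard errors near 32 and 34.
4. Add the two variances, treating the forests as independent. Report a difference of about 65 ± 91 at 95% confidence, conditional on the model, and leave the ranking unresolved.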